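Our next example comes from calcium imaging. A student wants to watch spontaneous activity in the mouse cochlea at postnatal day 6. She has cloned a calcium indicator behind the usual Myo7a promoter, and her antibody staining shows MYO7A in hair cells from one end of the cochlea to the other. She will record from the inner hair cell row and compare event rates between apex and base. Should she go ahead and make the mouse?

Yes, she should. You would replace this promoter if you needed outer hair cells throughout the cochlea, because it tracks only the canonical isoform and is essentially silent in the basal outer rows. But look at which row she is recording. Inner hair cells rely mainly on that very isoform, and the promoter drives them strongly. Any apical outer hair cells that glow are easy to exclude by position. So she keeps her construct, confirms inner hair cell expression in each turn at day 6, and starts recording.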